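Ratings collected while a real and a rubber hand are stroked side by side are intended to track an illusion of having both. Swap in a rubber hand of the wrong side, and ownership falls while touch is still felt on each. Merging the ratings blurs that contrast, as merging unlike responses generally does.

Exercise.

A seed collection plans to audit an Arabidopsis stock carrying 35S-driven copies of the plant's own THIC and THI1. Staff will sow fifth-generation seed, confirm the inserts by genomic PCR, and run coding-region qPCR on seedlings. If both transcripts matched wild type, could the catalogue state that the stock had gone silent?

Solution. It could not. The qPCR merges two messages as the questionnaire merges two sensations. Transgene output is the item of interest, and native output can obscure it, here by falling as well as by sharing the score. A working stock might be withdrawn.

Wild-type totals are compatible with free thiamin raised more than tenfold in these double lines. The inferred cause is reduced native expression, extending even to THI1, which lacks a riboswitch. Staff should measure transgene-specific RNA for both genes, including a wild-type control, and determine free thiamin, monophosphate and pyrophosphate separately from the same plates. Silencing becomes a reasonable diagnosis if transgene RNA is absent and that profile is ordinary.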